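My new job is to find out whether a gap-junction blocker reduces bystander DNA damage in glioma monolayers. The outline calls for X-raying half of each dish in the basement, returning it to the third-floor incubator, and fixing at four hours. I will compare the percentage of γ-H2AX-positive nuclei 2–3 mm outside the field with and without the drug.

Before testing the drug, I need to know whether the trip upstairs removes some of the signal I hope to block. Moving confluent brain endothelial cultures depresses distant counts, relative to the border, at 30 minutes. I cannot tell from that what glioma cells do at four hours, and travelling shams will not tell me, as they have no bystander response.

So I will start with three independent drug-free runs comparing carried dishes against dishes left on the irradiator until fixed, each with its own shams. Both arms get CO2-independent medium, matching warmed stages and four-hour fixation. That means long bookings. I will set my tolerance now, score the 2–3 mm band on coded images, and compare sham-subtracted percentages without dividing by the border.

A gap between arms would show that transport matters, without telling me why. If both rise clearly above shams and fall within tolerance of each other, I will carry every drug and vehicle dish in that same way. Failing that, the whole experiment stays warm and still in the basement.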